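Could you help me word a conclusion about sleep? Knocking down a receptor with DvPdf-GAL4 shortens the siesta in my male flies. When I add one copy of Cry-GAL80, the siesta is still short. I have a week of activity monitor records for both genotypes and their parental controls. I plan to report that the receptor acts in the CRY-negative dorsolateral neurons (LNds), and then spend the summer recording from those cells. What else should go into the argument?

Hold off on the recordings, because your knockdown probably still reaches PDF neurons. GAL80 has to bind GAL4 to inhibit it, and strongly driven cells can escape. In your pairing, the four PDF-positive small ventrolateral neurons (s-LNvs) keep expressing although they contain CRY. Expression is lost from the fifth s-LNv and the single CRY-positive LNd, while the roughly three CRY-negative LNds apparently retain it. You have removed about two of these nine cells per hemisphere, where CRY staining would suggest six.

1. Tabulate driver strength and CRY staining for each group. Expect loss where CRY is present and the driver is moderate, and retention where CRY is undetectable. Flag the brightest cells as possible escapers.
2. Cross UAS-GFP into your experimental genotype, keeping one GAL80 copy. Image these males beside siblings lacking GAL80, at identical settings.
3. Co-stain for PDF and PER, and for CRY in further brains, so that you can identify cells that have gone dark.
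4. Score projections too, since one missing cell body is within counting variation. Fibres from the two CRY-positive evening cells should vanish, while the neighbouring PDF-positive dorsal projection should remain.
5. Add Pdf-GAL80, which does block this driver in PDF neurons, or try a second Cry-GAL80 copy. Image again to confirm that the PDF cells are dark and the CRY-negative LNds are still labelled.
6. Repeat the sleep assay with that verified genotype. If the siesta returns to normal, the PDF neurons are implicated. If it stays short, your LNd proposal gains real support.

The expected pattern comes from qualitative imaging and is less certain for the CRY-negative LNds, so inspect those carefully. For now, write that the phenotype survives without knockdown in the two CRY-positive evening cells and could arise in PDF neurons, CRY-negative LNds or both.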